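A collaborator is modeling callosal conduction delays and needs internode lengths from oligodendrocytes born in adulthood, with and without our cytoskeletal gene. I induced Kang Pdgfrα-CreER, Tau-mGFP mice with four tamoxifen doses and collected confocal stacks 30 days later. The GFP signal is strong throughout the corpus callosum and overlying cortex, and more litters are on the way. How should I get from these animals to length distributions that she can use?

Most people would first cut the tamoxifen to one dose, hoping to isolate cells for tracing. That is unlikely to work. The Kang driver with Tau-mGFP can produce widespread, apparently nonspecific GFP even then, so you cannot assume that a green segment belongs to a new oligodendrocyte. This behavior is not well characterized, so check your stacks for identifiable cells before exporting anything.

For the model, rebuild the cross with authenticated Rivers Pdgfrα-CreERT2 mice. Require resolvable cells at days 7 and 30, using GFP and PDGFRα staining with vehicle and Cre-negative controls. Some progenitors will be green, and that fraction should agree between genotypes. Then measure complete internodes on myelinating cells, keeping the lengths grouped by mouse.

Rivers recombines only about half of progenitors, so assay deletion independently and tell your collaborator that the mutant distribution may include undeleted cells.

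Finally, check oligodendrocyte production in Kang mice lacking Tau-mGFP. Start EdU water (0.2 mg/mL) on day 7, continue for about 24 days, verify near-complete progenitor labeling, and compare EdU/CC1 double-positive densities. This tests cell numbers, although it cannot confirm lengths.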